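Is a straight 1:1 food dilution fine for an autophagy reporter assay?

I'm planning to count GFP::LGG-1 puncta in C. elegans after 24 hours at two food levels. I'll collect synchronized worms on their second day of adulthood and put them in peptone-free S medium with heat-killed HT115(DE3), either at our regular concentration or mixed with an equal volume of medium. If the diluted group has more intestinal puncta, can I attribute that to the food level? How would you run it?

A snap verdict that the extra puncta came from dauer arrest would be wrong here. That problem arises when larvae grow in liquid on heat-killed E. coli. Going by experience at the bench, merely halving their normal ration can arrest them, while live bacteria can be diluted much further. Your worms first meet the diluted food on their second day of adulthood. Dauer entry is a larval decision, so it is closed to them whatever heating does to the bacteria.

I'd run the ordinary two-group comparison:

1. Prepare one suspension at your regular concentration. Mix it well, take a portion, and add an equal volume of S medium to make the lower ration.

2. Collect and wash the adults as one pool, then distribute them at random among replicate wells of the two suspensions. Use the same volume and number of worms in each well.

3. Incubate for 24 hours at your usual temperature and shaking speed. Stagger the starts to match your imaging schedule.

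4. Mount the adults and image the same region of the intestine in each, using the same exposure and magnification throughout.

5. Count puncta from coded images with a single threshold. Average the counts within each well, since the well is what received the diet.

6. Repeat with independent cohorts as you normally would. Estimate the difference between rations with cohort as a blocking factor, and give a confidence interval.

The two groups share their larval history, age and handling, and the regular-ration wells supply the baseline. A reproducible increase in the diluted wells can therefore be attributed to the lower food level. Make the 1:1 dilution, put the adults straight into it, and report the difference as the change in intestinal GFP::LGG-1 puncta after 24 hours on half food.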